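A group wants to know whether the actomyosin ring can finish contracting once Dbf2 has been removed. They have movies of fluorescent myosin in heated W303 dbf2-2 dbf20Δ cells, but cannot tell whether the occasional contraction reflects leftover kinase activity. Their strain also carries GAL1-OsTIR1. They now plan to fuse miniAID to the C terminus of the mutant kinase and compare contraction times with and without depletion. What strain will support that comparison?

Let A be the mutant kinase's activity, f the fraction remaining after tagging, and T the survival threshold. Untagged cells grow, so A > T. With either one or three miniAID repeats, uninduced cells die, so fA < T. Shortening the tag therefore fails, and T must fall. Introduce CDC14-TAB6-1 first, easing downstream Cdc14 release and giving a lower threshold T′, then add 3×miniAID. Now fA > T′, while galactose plus auxin drives activity below T′ and stops proliferation. Confirm depletion by blotting, then compare contraction against matched controls that also carry the bypass.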